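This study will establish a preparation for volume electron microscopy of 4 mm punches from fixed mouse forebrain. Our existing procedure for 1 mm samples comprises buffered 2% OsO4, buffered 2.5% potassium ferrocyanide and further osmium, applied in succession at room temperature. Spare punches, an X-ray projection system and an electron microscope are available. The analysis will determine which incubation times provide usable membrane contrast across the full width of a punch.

The ferrocyanide is applied as a separate bath, so it can wash osmium out of the outer tissue before it has acted on the core. Brief treatment can leave gradients, whereas very prolonged treatment at room temperature can cause disintegration. We will therefore determine its duration independently of osmium's square law.

We will not impose a fixed cutoff. Damage is a concern beyond about 12 hours in some labs, yet 17–22 hours with subsequent osmium can produce uniform staining in 2 mm brain blocks. Evidence on when damage begins is sparse. If a protocol validated for our punches is identified, we will use it unabridged. Otherwise, we will proceed as follows.

1. Punches will receive about 22 hours of osmium, and a spare will be bisected to confirm central penetration.
2. Pilot punches will spend 1.5, 6, 12, 18 or 24 hours in ferrocyanide at room temperature. All later processing, including further osmium, will be identical.
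3. One punch will be immobilised in a sealed vial of the solution and radiographed about once a minute. After correction for illumination and bath background, absorption will be plotted against depth and time.
4. Its height will also be recorded, since shrinking 2% in each dimension increases density by about 6% with no gain in metal.
5. The edge and centre of every pilot will be examined by electron microscopy at matched settings. This is the deciding assessment, because X-ray absorption cannot establish membrane contrast.
6. Pale margins, pale areas around vessels and surface crumbling will be scored as probable overexposure. Poor central contrast will be scored as probable underexposure. We will adopt the shortest duration acceptable at both sites.

Should none qualify, we will weigh the alternatives. Premixed osmium and ferrocyanide creates a dense subsurface band and some shrinkage. Adding 6–11% formamide evens the stain but increases height by a tenth or more. A separate 2.5% ferricyanide bath appears to avoid washout, but we would need to test its contrast.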